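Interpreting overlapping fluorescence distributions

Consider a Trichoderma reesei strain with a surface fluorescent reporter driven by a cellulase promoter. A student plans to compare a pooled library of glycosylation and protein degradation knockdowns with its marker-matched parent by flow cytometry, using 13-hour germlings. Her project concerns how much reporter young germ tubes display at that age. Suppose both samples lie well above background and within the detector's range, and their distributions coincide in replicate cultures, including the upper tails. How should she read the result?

She should read it at face value. The library shows no detectable change in reporter display at 13 hours.

Overlap of this kind becomes misleading when germlings are used to predict later enzyme production. A glycosylation and protein degradation library in this fungus can look like its parent early on and still contain hypersecretors. Someone seeking production strains would therefore induce for 72 hours on cellulose, examine protoplasts for a brighter subpopulation, and confirm any sorted clones in flasks.

The student's question, however, concerns the germlings themselves. A screen detects the differences present when it samples, and she is sampling at exactly the age she wishes to describe. Whatever older mycelium does cannot alter that observation, so an extra week of protoplast work would contribute nothing to her answer.

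She should apply the same size gate to both samples and compare their medians and upper tails across replicates, as usual. If these agree, she should report that the pool and parent are indistinguishable in surface fluorescence as 13-hour germlings.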